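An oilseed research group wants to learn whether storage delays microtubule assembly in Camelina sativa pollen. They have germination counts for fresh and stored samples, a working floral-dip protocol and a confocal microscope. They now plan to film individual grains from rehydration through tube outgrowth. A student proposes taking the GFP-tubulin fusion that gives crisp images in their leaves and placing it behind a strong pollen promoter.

**Why might this proposal mislead them?**

In the close relative Arabidopsis, tagged tubulin gives mostly diffuse light in grains that do contain microtubules. Strong promoters are unlikely to help, and pollen isoforms under native promoters in their own mutants fail there too, as do EB1 fusions. The cause is unknown. Similar haze in Camelina could be mistaken for delayed assembly.

**What should they build first?**

They should fuse mCherry to the N-terminus of the MAP4 microtubule-binding domain, drive it with LAT52, and make moderately fluorescent lines homozygous. In Arabidopsis, this labels grains and tubes while leaving germination, growth and fertility normal.

**How can they tell whether it works in their crop?**

The evidence is mainly from Arabidopsis and labs' experiences differ, so they must retest it. They should require filaments in fresh hydrated grains and tubes, compare both with wild-type anti-β-tubulin staining, and reject excess bundling. Oryzalin should remove the filaments, and germination, elongation and seed set should match wild type. Growth alone proves little, because tubes can elongate without microtubules.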